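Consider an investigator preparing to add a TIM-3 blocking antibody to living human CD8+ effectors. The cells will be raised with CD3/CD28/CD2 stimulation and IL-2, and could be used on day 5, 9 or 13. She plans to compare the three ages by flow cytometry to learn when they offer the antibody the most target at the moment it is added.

Stain intact, live cells on ice, keeping antibody amount and instrument settings constant across the three days. This measures the TIM-3 that an antibody can reach.

Such staining can mislead when the question concerns overall expression, since surface TIM-3 declines as these cultures age while actin-normalized total protein increases. That question calls for a parallel immunoblot. Here, however, the investigator wants accessible target, and protein inside the cell is out of reach when the blocker is added. She should compare background-corrected surface intensities and choose the brightest day.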